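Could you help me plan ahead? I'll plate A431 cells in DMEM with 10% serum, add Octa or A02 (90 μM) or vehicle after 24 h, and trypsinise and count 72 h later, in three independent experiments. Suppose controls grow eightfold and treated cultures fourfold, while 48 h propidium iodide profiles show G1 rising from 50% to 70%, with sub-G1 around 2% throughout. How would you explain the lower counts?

Let's put the counts on the board first. Eightfold in 72 hours is three doublings at 24 hours each, while fourfold is two doublings at 36 hours each. Treated cultures are still growing but finish with half as many cells.

Now suppose we blamed slower cycling and were wrong. Which step could have hidden the truth? The likeliest is discarding the medium before harvest, because detached dead cells would vanish from both the count and the propidium iodide profile. Sub-G1 also misses death without DNA fragmentation. For death alone to explain the gap, though, we would need to lose roughly a fifth of the population each day while sub-G1 stayed at 2%, and we would still have to explain the G1 rise. That is possible, but unlikely. Pooling floating and attached cells and adding a dye exclusion count would cover it.

We could also be misled if treatment made these strongly adherent cells harder to release or separate. We would need to miss half of them, however, which should be obvious as clumps or cells left on the plate.

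Next we can ask whether the G1 shift is large enough by itself. Allowing for the excess of young cells in a growing culture, 50% G1 in a 24-hour cycle means roughly 10 hours in G1 and 14 in the remaining phases. At 70% in a 36-hour cycle, we get roughly 22 hours in G1 and again 14 elsewhere. A longer G1 accounts for essentially all the slowing, with no missing cells required.

We would therefore explain the lower counts as a mainly cytostatic effect: Octa and A02 slow proliferation by delaying passage from G1 into S, with no sign of substantial apoptosis. These averages cannot tell us whether all cells slow down or a subset arrests while the rest keep cycling.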